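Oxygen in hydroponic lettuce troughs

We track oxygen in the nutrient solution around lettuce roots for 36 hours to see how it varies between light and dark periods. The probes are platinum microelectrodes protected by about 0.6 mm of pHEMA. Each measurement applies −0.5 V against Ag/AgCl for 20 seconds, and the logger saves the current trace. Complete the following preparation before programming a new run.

1. Begin with one measurement per hour. The number of pulses matters because each can leave the probe reading slightly higher. A pause of a few minutes may restore local oxygen, yet a day of that schedule can add tens of percent and make the roots seem better aerated. The gel also needs some 40 minutes to follow a change, so brief pump stoppages call for a faster membrane.

2. Calculate the limit before adding readings. The shortest interval is kT/E, where k is percentage gain per pulse, T is duration and E is acceptable percentage drift. Using 0.1%, 2,160 minutes and 5% gives about 43 minutes, which you can round up to 45. Logging every 6 minutes would instead add roughly a third.

3. Run a plant-free blank for the entire 36 hours. The starting k comes from limited work on one probe design and may not transfer. Assign at least three probes to the intended interval and three more to hourly readings. Use aerated, protein-free buffer at a controlled temperature so that any trend belongs to the probes.

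4. Derive k from the blank. Average the last 5 seconds of every pulse and fit magnitude against minutes. Multiply the slope by 100 and by the interval, then divide by the starting magnitude. If the groups roughly agree, put that value into step 2.

5. Reduce the number of readings if the blank climbs or spreads beyond tolerance. Probes pulsed often grow less alike, which makes a trough-wide correction unreliable.

6. Read air-saturated buffer before installation and after removal. Increased magnitude implicates pulsing, while decreased magnitude implicates fouling.

7. Examine fouling on its own, using hourly pulses in used nutrient solution and in clean buffer, both kept air-saturated. Protein lowers sensitivity and can offset the pulsing gain, so matching calibrations alone do not prove stability.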